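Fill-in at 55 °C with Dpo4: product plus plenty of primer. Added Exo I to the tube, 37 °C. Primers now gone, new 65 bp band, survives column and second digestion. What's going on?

Most likely Dpo4 made a primer dimer during the digestion. It remains active at 37 °C and still has dNTPs, so primers that barely pair at 55 °C can anneal and be extended before Exo I destroys them. The resulting duplex resists Exo I and is long enough to be retained on the column. Less likely, a dimer formed earlier and was hidden by the strong primer band.

1. To check, split a fresh fill-in three ways. Stop one portion with EDTA, hold one at 37 °C without Exo I, and add Exo I to the third. A band that appears only after cooling implicates Dpo4, while one in the stopped sample formed earlier. If it needs Exo I, trimming may be exposing primer ends that Dpo4 can extend.
2. To prevent it, add EDTA in excess over magnesium while the tube is still at 55 °C, column purify straight away to remove Dpo4 and dNTPs, and then digest in fresh Exo I buffer. Don't rely on heat inactivation, because Dpo4 is thermostable. Add Exo I directly to the fill-in only when primers are already undetectable on a denaturing gel stained with SYBR Gold.
3. If the dimer forms earlier, remove the primers before the fill-in, and lower their concentration in any preceding PCR.
4. To rescue this batch, use about 1.5 volumes of SPRI beads if your product is around 150 bp or longer, keeping the supernatant until you have checked recovery. For a shorter product or a persistent band, purify from a native polyacrylamide gel.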